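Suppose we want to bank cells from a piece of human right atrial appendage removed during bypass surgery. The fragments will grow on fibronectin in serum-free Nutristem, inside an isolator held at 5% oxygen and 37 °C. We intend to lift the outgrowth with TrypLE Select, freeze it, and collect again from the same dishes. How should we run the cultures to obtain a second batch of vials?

The usual approach is to harvest, refeed and stop when the dish stays empty, but that mistakes a lack of attached cells for a lack of emerging cells.

To reach a vial, a cell must leave the tissue, hold on to the dish and remain there until collection. A low count can therefore reflect either supply or attachment. In this system the first harvest is normal, while refeeding alone leaves sparse or clumped outgrowth afterwards. Cells can still emerge, then appear to lose their grip and retreat into the fragment.

It follows that we should attend to the surface before giving up on the tissue. Straight after collecting, apply 10 µg/mL fibronectin in saline for 30 minutes. Exchange it for complete serum-free medium and continue culture. This gives a robust second harvest.

Why does attachment falter? Most likely the enzyme strips the coating and the medium does not replace it, although something else about isolator culture may weaken adhesion. Fresh fibronectin makes sense under either explanation, so recoat every banking dish after its first collection.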